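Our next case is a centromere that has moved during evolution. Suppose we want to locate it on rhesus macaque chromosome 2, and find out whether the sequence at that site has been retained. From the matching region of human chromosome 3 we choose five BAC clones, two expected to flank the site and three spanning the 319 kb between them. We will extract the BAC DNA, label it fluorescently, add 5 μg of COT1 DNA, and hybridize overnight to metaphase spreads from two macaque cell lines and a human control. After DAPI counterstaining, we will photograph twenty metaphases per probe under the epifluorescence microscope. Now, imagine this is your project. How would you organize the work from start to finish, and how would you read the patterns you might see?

The experiment asks which side of the macaque centromere each clone occupies, and whether it hybridizes there at all. Resolution is one possible concern, since 319 kb is below the roughly 1 to 3 Mb that metaphase FISH separates. However, an established macaque centromere contains a large alpha-satellite array, so probes that coincide in human can fall on opposite sides of the constriction. Their side should be readable even though their order within one side is not.

The more serious ambiguity is a missing signal. Deletion could cause it, but so could a repeat-rich clone whose limited unique sequence hybridizes weakly after COT1 suppression, or fragmentation of the target among satellites. Average human to macaque divergence of roughly 6 to 7% rarely defeats a good BAC, but the human control cannot test that for a particular clone.

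The work should begin with checking clone identity and repeat content, then labelling the DNA and confirming that each probe gives the expected human chromosome 3 signal. Next, hybridize the two flanks in different colours to both macaque lines, identifying chromosome 2 by DAPI banding. Then pair each internal clone with a working flank, and score presence, intensity, arm and extra sites on both homologues in the twenty metaphases.

Flanks on opposite sides locate the centromere between them, whereas flanks on the same side call for further clones towards the constriction. If all three internal clones hybridize, the sequence is broadly retained, and the switch between arms locates the site. One clone on both sides suggests insertion within its sequence or duplication around the centromere, while signals at other centromeres suggest shared duplications. Internal clones that are bright in human but absent in both macaque lines, beside clear flanks, indicate loss or extensive remodelling. Calling that a deletion requires macaque sequence or conserved-site PCR, and retained signals do not exclude small losses.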